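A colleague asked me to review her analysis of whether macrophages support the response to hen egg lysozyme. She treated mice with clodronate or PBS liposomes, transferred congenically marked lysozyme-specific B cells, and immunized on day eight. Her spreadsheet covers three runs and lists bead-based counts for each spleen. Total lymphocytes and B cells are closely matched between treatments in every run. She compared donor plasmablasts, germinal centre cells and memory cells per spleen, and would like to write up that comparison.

A hasty result from counts alone would mistake general B cell loss for failed priming if the treated spleens had lost much of their B cell pool. Clodronate can cause such a loss even with eight days between dosing and immunization. When it does, and donor cells fall with the pool, the remedy is to compare 100 × donor subset events ÷ total B cell events within each spleen and report the overall loss separately.

Her totals, however, match between treatments. There is no general loss to remove, and dividing by essentially equal pools would give the same fold changes. Her comparison of cells per spleen is right, and I recommend finishing it as planned.

1. She should confirm that the B cell gate takes in CD138-positive cells with reduced CD19, as any plasmablast count requires.

2. She should state the calculation. Cells per spleen equal subset events ÷ bead events × beads added, divided by the fraction of the spleen in the tube.

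3. She should show total lymphocytes and B cells by treatment in the first panel, so readers can see why counts are appropriate.

4. She should compare log-transformed subset counts, with run as a blocking factor, and display one point per mouse.

5. She should add each subset's percentage of all donor cells. A lower count together with a lower share supports a selective effect on that subset.

She does not need extra unimmunized recipients to validate a normalization she is not using. Nor do her stable totals imply a mistake, because the evidence for B cell loss after clodronate is thin and laboratories disagree. Anyone repeating the work should check the totals again. In these mice, a reduced donor count can be read as a reduced response.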